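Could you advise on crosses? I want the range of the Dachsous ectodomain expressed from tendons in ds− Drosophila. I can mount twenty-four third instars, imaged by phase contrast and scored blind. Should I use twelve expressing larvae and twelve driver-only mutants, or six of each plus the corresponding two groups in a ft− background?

Your first design sets an added product against nothing, so whatever its mere presence does will look like specific activity. Luminescent tag assays have this weakness: particles without any tag can give light that a buffer blank never reveals.

Your driver-only mutant is that buffer blank. Rows two cells from the tendons shift weakly, for unknown reasons, even when Fat is missing and Dachsous cannot signal. You could report a range of two cells where only one is supported.

Choose the four groups, using one construct throughout. The ft− larvae need their own baseline because the mutants differ, especially in rows 2–4. Find the change from baseline in each background, and claim propagation to row 0 or 6 only if its shift toward the source exceeds the ft− shift and the intervening row responds.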